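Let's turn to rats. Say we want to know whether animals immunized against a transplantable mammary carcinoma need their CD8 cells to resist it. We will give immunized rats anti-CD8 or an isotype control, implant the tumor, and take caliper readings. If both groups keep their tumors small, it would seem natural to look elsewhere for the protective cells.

Run both antibodies in unimmunized, tumor-challenged rats too, together and on the same schedule. An antibody that restrains growth could make up for the protection it removes. Anti-CD4 appears to restrain MOPC315 myeloma in vaccinated BALB/c mice, although that doesn't establish the same for our rats. Should anti-CD8 slow growth, attempt an antibody-free challenge of naive rats given immune T cells with or without the CD8 fraction. Such a transfer might fail, so use a few animals first. Keep CD8 cells among your candidates until you've ruled out a compensating antibody effect.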